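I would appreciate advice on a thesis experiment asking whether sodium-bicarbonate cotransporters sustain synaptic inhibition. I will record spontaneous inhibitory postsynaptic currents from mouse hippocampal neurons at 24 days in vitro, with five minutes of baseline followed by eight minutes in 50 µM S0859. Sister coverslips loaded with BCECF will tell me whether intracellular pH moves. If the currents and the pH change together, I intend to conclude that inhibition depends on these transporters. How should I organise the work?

Replace the drug experiment. Under your conditions S0859 abolishes spontaneous GABA-A currents, with onset in 2–4 minutes. The block is postsynaptic, as responses to applied agonist are strongly suppressed too. It might act on the receptors or indirectly through pH or anion gradients, but its target is unknown. Your BCECF signal cannot decide the matter, because transport inhibition and GABA-A block can occur together.

Use deletion of the NBCe1 isoform instead. Since the mice die young, culture hippocampal neurons from embryos, and prepare wild-type littermates in parallel. Knockout neurons still respond to the GABA-A agonist isoguvacine, so you can compare synaptic currents between genotypes at the same age. Finding no difference would leave other isoforms as candidates.

Should you later try a lower dose, record responses to focal 30 µM isoguvacine in 1 µM tetrodotoxin before and throughout the intended exposure. The drug result counts as transporter evidence only if those responses hold and an independent manipulation agrees.

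For the thesis, build the chapter around the littermate comparison.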